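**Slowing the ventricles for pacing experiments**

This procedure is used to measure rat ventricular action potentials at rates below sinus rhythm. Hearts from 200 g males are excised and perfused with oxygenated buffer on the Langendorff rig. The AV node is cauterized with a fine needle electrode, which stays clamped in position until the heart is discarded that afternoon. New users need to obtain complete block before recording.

1. Use the needle as usual. It is hazardous in recovery surgery, where it sticks during the burn, tears the heart on removal and can make the rat bleed to death. Here there is no circulation to lose, and the needle remains in place throughout recording.
2. Let the heart stabilize and save a baseline electrogram, so that changes in conduction are recognizable.
3. Insert the electrode in the nodal region and apply brief bursts at the rig's established setting. Avoid the aortic root, because a leak there reduces coronary perfusion.
4. Confirm that atria and ventricles beat independently, since slowing alone does not prove block.
5. Begin pacing, and recheck dissociation between runs, because injured tissue can resume conducting.
6. Reconsider the electrode only if the work moves to living rats. Those call for a polished 0.8 mm tip resting between the fat pad and aorta, as a 2 mm tip endangers the vessel. That approach has a mixed record across labs and needs a local pilot.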